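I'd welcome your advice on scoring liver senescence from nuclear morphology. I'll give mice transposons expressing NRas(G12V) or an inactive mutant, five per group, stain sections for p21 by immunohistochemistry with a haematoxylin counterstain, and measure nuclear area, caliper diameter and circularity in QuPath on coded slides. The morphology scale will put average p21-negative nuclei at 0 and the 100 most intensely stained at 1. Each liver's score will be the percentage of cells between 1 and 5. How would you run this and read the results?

I picture a hepatocyte that has just taken up the transposon. It recovers from delivery, experiences sustained Ras signalling, and over several days induces p21, arrests and enlarges. It also attracts immune cells that eventually remove it, so I would harvest both groups at around day six, before much clearance. Prompt, identical fixation then preserves its shape, leaving it no time to change state.

Next, its fixed nucleus meets antibody and chromogen. Could the deposit make it look bigger? A rim of 0.2 µm on a nucleus of radius 4 to 5 µm adds roughly 10% to its area. To create the phenotype, that would have to rival senescent enlargement, which I would expect to be several tens of percent or more. With restrained development, I expect a modest calibration shift. I would segment on summed optical density so brown nuclei aren't lost, and confirm the outlines against an adjacent haematoxylin-only section.

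I also wonder about its naturally large polyploid neighbours. Some will score as senescent, but age- and sex-matched controls should share that background.

I would therefore go ahead, using one common scale and fixed detection settings, restricting analysis to hepatocytes, and comparing the five mouse percentages per group. I expect higher scores with NRas(G12V), and would read that as more cells with senescence-like nuclear morphology. I would report it as a relative index, since the 1 to 5 window omits senescent nuclei less extreme than the reference average.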